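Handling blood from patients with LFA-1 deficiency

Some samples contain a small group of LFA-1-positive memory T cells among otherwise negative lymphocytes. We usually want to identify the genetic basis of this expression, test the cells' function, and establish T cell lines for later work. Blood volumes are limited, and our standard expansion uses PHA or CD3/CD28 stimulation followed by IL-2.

Study the positive cells before culture, and expect almost none in an expanded line. Such revertants can fail to divide while deficient cells multiply normally.

1. Stain uncultured blood with naive, memory, CD4, CD8 and γδ markers, because the lineage involved varies.
2. Sort and directly sequence both fractions, since either back mutation or a frame-restoring change may explain expression.
3. Reserve uncultured cells for small functional assays, because sorting is unlikely to rescue growth.
4. Pilot any revertant line with division dye and counts, since the evidence comes from few patients. Compare positive and negative memory cells with matching healthy cells. Predict the final fraction as fR / (fR + (1 − f)D), using starting fraction f and fold expansions R for revertants and D for deficient cells.
5. Restain finished lines, collecting ample events. A negative line supplies deficient material but cannot exclude mosaicism.
6. Gene-correct that line if you need many positive cells, because it can still expand.

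Reassess this expectation if revertants include naive cells, which may persist.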